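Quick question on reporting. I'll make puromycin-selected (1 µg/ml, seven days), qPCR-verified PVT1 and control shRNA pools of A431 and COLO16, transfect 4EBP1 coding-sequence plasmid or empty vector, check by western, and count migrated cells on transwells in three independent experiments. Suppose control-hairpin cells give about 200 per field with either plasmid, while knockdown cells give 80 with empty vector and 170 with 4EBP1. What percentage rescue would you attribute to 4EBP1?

I'd start with the size of the deficit. With empty vector, knockdown takes migration from 200 to 80 cells per field, a loss of 120. Adding 4EBP1 brings it to 170, recovering 90 of those cells.

Before calling that rescue, I'd ask whether 4EBP1 simply boosts migration in any cell, regardless of PVT1. The control-hairpin cells address this, since they give 200 with either plasmid, leaving no general boost to subtract. That comparison could mislead if 200 were the assay's ceiling, but the membrane would have to be saturated, or the upper chamber largely depleted, to hide a gain of about 90 cells. Nothing here suggests either, and the images should make crowding obvious.

I'd also consider whether the counts reflect cell number, since PVT1 knockdown can affect growth and survival. With equal viable cells seeded, 4EBP1 would need to roughly double the knockdown population relative to empty vector during the assay to explain the whole gain. That is unlikely over a typical transwell run of a day or less, particularly for a protein that restrains cap-dependent translation.

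So I'd report 75% rescue, calculated as (170 − 80) / (200 − 80) × 100. I'd calculate it within each independent experiment and give the mean and spread separately for A431 and COLO16, alongside all four group counts. Suitable wording would be: "4EBP1 expression reversed approximately 75% of the migration deficit caused by PVT1 knockdown, restoring migration from 40% to 85% of control, without affecting control-hairpin cells." That describes the functional rescue under these conditions, and it does not mean that exactly 75% of PVT1's normal effect passes through 4EBP1.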